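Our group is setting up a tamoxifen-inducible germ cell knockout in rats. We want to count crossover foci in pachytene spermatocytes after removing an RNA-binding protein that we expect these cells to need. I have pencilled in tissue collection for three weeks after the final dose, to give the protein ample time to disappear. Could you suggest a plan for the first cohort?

Start by counting pachytene cells per tubule and scoring protein loss by stage in knockouts and tamoxifen-treated controls, 0, 2, 4 and 6 days after dosing. Continue longer if depletion is weak. Three weeks could cost you the deficient cells. In mice, Ddx4-CreERT2 deletion of Hnrnpa2b1 depletes most spermatocytes by day 2, the right harvest day there. Apoptosis then all but eliminates late pachytene by day 6, and the remaining pachytene cells are mainly protein-positive. Rat timing might well differ, so count crossovers at your earliest point with ample, mostly depleted pachytene cells.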